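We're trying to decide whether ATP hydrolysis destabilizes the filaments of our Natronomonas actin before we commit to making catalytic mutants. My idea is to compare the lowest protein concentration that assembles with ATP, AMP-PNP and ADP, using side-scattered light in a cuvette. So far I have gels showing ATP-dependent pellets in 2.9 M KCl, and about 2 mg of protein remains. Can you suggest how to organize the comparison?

Spend your first aliquots on making sure ATP polymer is visible. An actin like yours can pellet without scattering above background, so all three nucleotides could look equally inactive. PEG can bring out the signal, probably through bundling.

Set up your top concentration with 3 mM MgATP, both plain and with 17.6% PEG 8000, plus corresponding ADP and no-protein tubes. Reject mixtures that grow KCl crystals. Support for this dose is limited to one homolog, so adjust it until ATP separates cleanly from ADP. Skip PEG if the plain tube scatters well.

Use that one condition for all three titrations. Hold them at 37 °C for three hours, read at 90° and 315 nm, and check later for drift. After blank subtraction, fit I = b + m·max(0, C − Cc), with C as total protein. For a series that stays flat, report no detectable assembly over that range.

A lower apparent Cc with AMP-PNP would support your idea, provided pelleting without PEG agrees. Don't compare disassembly rates in PEG, since it can stabilize otherwise dynamic filaments.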